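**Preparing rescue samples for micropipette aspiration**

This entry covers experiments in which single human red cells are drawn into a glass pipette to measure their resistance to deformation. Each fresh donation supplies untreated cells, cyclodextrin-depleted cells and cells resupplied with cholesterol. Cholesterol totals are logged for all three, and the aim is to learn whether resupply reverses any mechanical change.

1. Treat a normal total as provisional, because resupplied cells can still lack cholesterol-enriched rim domains and deform poorly.
2. Image live aliquots confocally with the cholesterol probe mCherry-D4, matching temperature and spreading, since both alter domains.
3. Score rim and central domains separately, because brightness alone does not show that domains exist.
4. Record full repletion only if content, number and rim proportion match untreated replicates. Otherwise, a failed mechanical rescue cannot rule out cholesterol.
5. Compare these scores with each aspiration run, because the domains' mechanical role is unproven.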